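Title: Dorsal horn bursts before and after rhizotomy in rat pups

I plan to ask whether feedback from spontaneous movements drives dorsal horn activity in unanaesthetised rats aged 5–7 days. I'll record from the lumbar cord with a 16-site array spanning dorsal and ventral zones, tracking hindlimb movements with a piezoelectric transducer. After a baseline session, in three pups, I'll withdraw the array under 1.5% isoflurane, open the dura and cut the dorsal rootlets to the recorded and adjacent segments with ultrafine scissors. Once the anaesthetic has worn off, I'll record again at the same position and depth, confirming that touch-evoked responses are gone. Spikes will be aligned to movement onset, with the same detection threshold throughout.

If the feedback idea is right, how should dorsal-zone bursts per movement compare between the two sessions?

Dorsal-zone bursts per movement should fall sharply after rhizotomy, leaving little firing locked to movement onset. Feedback from the moving limb enters through the dorsal roots, so cutting them removes the drive, whereas a central copy of the motor command would survive.

Surgery or reinsertion could also reduce firing, but general cord depression would weaken ventral bursts and hindlimb movements too, and you already record both. The array follows the same route in both sessions, and counting per movement allows for changes in movement frequency. With touch responses gone, continued twitches and ventral bursts alongside a loss of dorsal bursts in all three pups would support the feedback idea.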